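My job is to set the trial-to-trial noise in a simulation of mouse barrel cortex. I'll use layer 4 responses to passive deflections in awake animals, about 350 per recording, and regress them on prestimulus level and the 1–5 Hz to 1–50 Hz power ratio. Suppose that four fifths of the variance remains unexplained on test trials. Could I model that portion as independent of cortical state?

I would be defining noise as whatever an imported index fails to capture. Any real dependence that the index overlooks then gets counted as chance.

This index was developed under anesthesia. Awake cortex changes state across a wider spectrum, which is probably why the narrow band predicts less well there. My simulation would get too much independent noise and too little state dependence, so no, that conclusion wouldn't follow.

In awake barrel cortex, 1–5 Hz can miss about a third of what level and synchronization can predict. I'll fit the numerator separately for each recording, trying several lower edges from 1 Hz and upper edges from 5 to at least 40 Hz, with five-fold cross-validation inside a 70% training set. I'll take the residual from the untouched 30%, state the band, and treat even that residual as an upper bound on independent noise.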